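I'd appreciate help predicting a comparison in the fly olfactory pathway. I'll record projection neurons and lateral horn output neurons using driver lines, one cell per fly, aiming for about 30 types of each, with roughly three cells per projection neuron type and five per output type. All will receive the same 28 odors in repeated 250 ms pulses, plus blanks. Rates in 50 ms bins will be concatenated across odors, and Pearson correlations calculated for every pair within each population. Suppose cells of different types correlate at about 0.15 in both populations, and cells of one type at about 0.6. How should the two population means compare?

Each population mean is a weighted average of same-type and different-type correlations, so the thing to check is whether taking five cells per output type, against three per projection neuron type, gives the output neurons too many highly correlated pairs.

Your 90 projection neurons give 4,005 pairs. Each of the 30 types contributes three same-type pairs, making 90, or 2.2% of the total. The mean is then 0.15 plus 0.022 times the 0.45 excess, which is about 0.160. Your 150 output neurons give 11,175 pairs. Each type contributes ten same-type pairs, making 300, or 2.7%, and the mean is about 0.162. The inflation exists, but it is about 0.01 in both populations and differs between them by only 0.002.

Uneven sampling could enlarge it, since some driver lines will be easier to record than others. To lift the output mean by even 0.05, though, same-type pairs would have to reach about 14% of the total, equivalent to sampling only about seven types evenly. Even if one type supplied 20 of your 150 cells, the fraction would be only around 4% and the mean about 0.17. Ordinary departures from your plan will not matter much.

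You should expect the two means to be essentially equal, at about 0.16 each. Both distributions will have a main mass near 0.15 and a small group of same-type pairs near 0.6. The all-pairs comparison is sound as planned and will correctly show similar overall tuning overlap in the two populations.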